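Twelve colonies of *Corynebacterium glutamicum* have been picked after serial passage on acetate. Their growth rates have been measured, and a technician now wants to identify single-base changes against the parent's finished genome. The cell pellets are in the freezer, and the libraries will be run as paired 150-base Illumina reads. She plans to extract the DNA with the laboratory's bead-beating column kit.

**When would this extraction be a poor choice for this species?**

It would be a poor choice if the work required DNA of about 20 kb, as a long-read assembly might. Breaking the tough envelope mechanically can reduce DNA to 2–8 kb, and detergent by itself may not open the cells. That is when it is worth trying mixed detergents and DTT with Zymolyase, a yeast-lysing preparation that contains protease alongside glucanase.

**Which detail decides the present case?**

The reads are 150 bases long. Library preparation will cut the DNA into inserts of a few hundred bases, so even a 2 kb starting fragment is ample. Calling single-base changes in uniquely mappable regions of a finished reference does not require long molecules.

**How should the technician proceed?**

She should use the kit as planned. She can bead-beat each pellet according to its instructions, purify on the columns, measure concentration by fluorometry and confirm that the samples meet the facility's purity requirements. After sequencing, she maps the reads to the parent and calls variants normally.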